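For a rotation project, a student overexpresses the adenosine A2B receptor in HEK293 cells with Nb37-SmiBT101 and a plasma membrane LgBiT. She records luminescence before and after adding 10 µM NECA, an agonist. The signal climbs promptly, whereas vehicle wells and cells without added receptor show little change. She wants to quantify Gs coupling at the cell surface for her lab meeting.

**Why would the total response overstate Gs?**

A2B also activates Gq/11, which adds to Nb37 recruitment. Both signals require stimulated receptor, so her controls cannot distinguish them.

**What should she change?**

She should pretreat cells with the Gq/11 inhibitor YM-254890 at 1 µM for 30 minutes and keep it present while reading, with matched DMSO cells alongside.

**Which value represents Gs?**

She should report the response remaining in inhibited cells. To get it, she divides each well by its mean baseline, then subtracts the inhibited vehicle average from the inhibited NECA average.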